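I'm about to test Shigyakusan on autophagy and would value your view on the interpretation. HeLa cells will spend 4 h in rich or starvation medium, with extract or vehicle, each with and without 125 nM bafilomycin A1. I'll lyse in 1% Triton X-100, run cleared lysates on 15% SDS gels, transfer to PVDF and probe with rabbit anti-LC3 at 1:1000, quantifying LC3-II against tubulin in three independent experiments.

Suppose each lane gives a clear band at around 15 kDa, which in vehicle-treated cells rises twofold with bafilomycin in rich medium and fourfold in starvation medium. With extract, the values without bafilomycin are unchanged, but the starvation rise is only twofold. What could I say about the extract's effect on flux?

The first thing I notice is the single band, since LC3 usually gives two. Could you be measuring LC3-I, or both forms merged? A 15% gel normally separates them, 15 kDa fits LC3-II, and many antibodies detect LC3-I weakly. More tellingly, your band accumulates with bafilomycin, and more so in starvation, just as the lipidated form should. I'm comfortable calling it LC3-II.

Flux is then the amount that bafilomycin adds. If I set starved cells without bafilomycin to 1, vehicle goes from 1 to 4 and extract from 1 to 2. That is three units of turnover against one, so flux falls by roughly two thirds. A block in lysosomal degradation should raise LC3-II without bafilomycin and leave the level with it about the same, which is not your pattern.

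Provided the three experiments agree, you could say that Shigyakusan suppresses autophagic flux in starved HeLa cells, consistent with reduced autophagosome formation. I'd plot the bafilomycin-induced difference for each experiment, with the rich-medium values alongside.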